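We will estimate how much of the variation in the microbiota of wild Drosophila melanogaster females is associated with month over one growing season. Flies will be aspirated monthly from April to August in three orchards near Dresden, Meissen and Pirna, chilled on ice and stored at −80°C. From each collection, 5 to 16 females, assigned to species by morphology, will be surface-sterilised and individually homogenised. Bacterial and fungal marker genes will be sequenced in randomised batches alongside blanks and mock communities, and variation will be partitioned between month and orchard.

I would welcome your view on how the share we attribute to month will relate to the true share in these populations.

Sorting by appearance could admit D. simulans females, which closely resemble D. melanogaster and tend to increase later in the season. To distort the month share appreciably, they would need to be both numerous and microbiologically distinct. In Saxony from April to August they are probably a minority, and sibling species feeding on the same fruit acquire largely similar microbes. I would expect a small effect, which a species-diagnostic PCR on your extracts could confirm.

Handling could also leave a mark. Ice largely halts microbial growth and gut clearance, and a few extra months at −80°C should barely affect the DNA. Sterilant may penetrate thawed flies somewhat, and aspirators or reagents may contribute stray DNA, but these effects would have to be large or differ by month. Uniform treatment, randomised batches and blanks make serious unnoticed distortion unlikely.

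Finally, four degrees of freedom for month explain roughly 3% of the variation by chance among 150 flies, and quirks of individual collections can add to that. Adjusted estimates and a month-by-orchard term address this.

Your adjusted month share should therefore be a reasonable estimate of the true share for these orchards in that season, with no large bias in either direction.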